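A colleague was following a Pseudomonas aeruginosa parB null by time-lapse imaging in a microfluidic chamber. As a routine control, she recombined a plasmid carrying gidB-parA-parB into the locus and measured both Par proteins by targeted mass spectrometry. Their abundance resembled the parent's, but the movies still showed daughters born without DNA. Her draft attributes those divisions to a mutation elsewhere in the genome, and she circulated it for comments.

The draft risks blaming a mutation that does not exist. An integrant can keep missegregating despite apparently normal ParA and ParB. Mass spectrometry, like blotting, averages over cells and could miss faulty balance or timing, although the true cause is unknown and the precedent is a single allele. She should complete the exchange using sacB counterselection, verify by PCR and sequencing that only one intact wild-type locus remains, and film that strain beside the integrant and parent. Recovery would place the defect in the replaced region. Continued failure would justify looking elsewhere.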